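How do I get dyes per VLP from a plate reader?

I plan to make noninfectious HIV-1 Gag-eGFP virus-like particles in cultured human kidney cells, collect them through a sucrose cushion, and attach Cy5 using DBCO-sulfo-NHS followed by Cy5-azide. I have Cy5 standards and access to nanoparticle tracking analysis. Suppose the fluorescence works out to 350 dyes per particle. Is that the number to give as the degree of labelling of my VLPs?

Give it as an average over all particles. Preparations like yours contain a minority of extracellular vesicles (EVs), which resemble VLPs in size and density, and this chemistry puts most of the dye on them. Only about one VLP in twenty is detectably labelled, even when the average runs to hundreds of dyes. A plate reader cannot tell which particles are glowing, so you need a vesicle-only reaction and two-colour images.

1. Mock-transfect a parallel culture with a noncoding plasmid and purify its EVs the same way.
2. Count total and GFP-positive particles in your VLP preparation by nanoparticle tracking. The difference is its EV count.
3. Bring the preparation to 1.22 × 10^12 total particles/mL. Match the mock stock to the concentration of EVs in that mixture.
4. Label both in triplicate, including controls without DBCO. Use 82.6 μM DBCO-sulfo-NHS for 24 hours, then 35 μM Cy5-azide for 12 hours, in PBS at pH 7.4 and 37 °C with agitation.
5. Pellet through 30% sucrose to remove free dye. Recount, read Cy5 against your standards and subtract the controls.
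6. Divide the mixture's total dye by its EV count. If this is close to the dye per mock EV, vesicles alone can explain your signal.
7. Image GFP and Cy5 at super-resolution and score the fraction of GFP particles carrying dye. Treat peaks more than 200 nm apart as separate particles.

Expect the two values in step 6 to be similar and most green particles to lack Cy5. In that case, write "350 dyes per particle, averaged over VLPs and EVs", state that vesicles can account for the signal, and give the fraction from step 7 as your VLP labelling result.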